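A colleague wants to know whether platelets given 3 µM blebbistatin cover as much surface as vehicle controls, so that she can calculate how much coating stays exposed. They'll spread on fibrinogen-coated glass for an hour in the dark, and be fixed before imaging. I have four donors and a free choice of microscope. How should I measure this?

The usual worry is that blue light inactivates blebbistatin, but these cells will be fixed before they see any. What gives me pause is comparing cells by outward form, since an end result that needs little activity can survive the loss of much of it. Mildly inhibited platelets probably work that way. They pull less and keep their outlines, while super-resolution shows looser actin bundles and adhesions. If she were asking about contractility, area would mislead her.

However, she needs the covered area itself. Whatever happens to force or packing, a given footprint hides the same amount of glass.

I'll stain with phalloidin, take ordinary confocal images of randomly chosen fields, and outline the cells with one fixed threshold. Then I'll report area per cell and the fraction of each field covered, comparing treatment with vehicle within each donor.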